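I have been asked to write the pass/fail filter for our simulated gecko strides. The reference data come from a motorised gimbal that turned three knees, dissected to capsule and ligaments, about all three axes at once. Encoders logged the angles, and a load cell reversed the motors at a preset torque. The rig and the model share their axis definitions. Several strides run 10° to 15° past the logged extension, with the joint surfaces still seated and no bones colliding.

Failing everything outside the log would be easy, but precise encoders only tell me where three knees were when the motors reversed. Another gecko, or a less protective torque, could give another boundary. Living motion can overshoot ligament-only measurements by something like 20°, so these strides cannot fail on angle alone. That figure has thin support, and I won't hard-code it.

What I most need is knee poses from live geckos over whole strides, preferably from biplanar X-ray video. I'll ask for those first.

Meanwhile, I'll list each knee's endpoints with the other two rotations, and inspect coverage and stopping torque near the disputed poses. For each simulated rotation matrix A, I'll find the smallest arccos((trace(AᵀB) − 1)/2) over logged poses B. Then I'll hold out each knee and see how far it exceeds the other two, remembering that this cannot expose a cutoff that was too low for all three.

The filter will report under both measured and widened limits. Overshoots comparable to the differences among knees get the label "not excluded, needs live data".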